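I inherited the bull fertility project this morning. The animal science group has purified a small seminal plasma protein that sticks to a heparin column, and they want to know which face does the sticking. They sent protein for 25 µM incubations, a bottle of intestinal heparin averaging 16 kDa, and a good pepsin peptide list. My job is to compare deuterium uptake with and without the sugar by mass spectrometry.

Normally I would saturate with ligand, but these chains can each load up with several proteins and perhaps aggregate them. Even 1:1 could leave me with missing peptides and protection everywhere.

So I'll titrate from a fivefold protein excess. That means 0.08 mg/mL heparin, plus 0.20 mg/mL for 2:1 and a sugar-free reference. I'll include 20-second labeling because a local footprint may fade later. I want the smallest addition that reproducibly protects a patch while preserving coverage.

Reports on this approach disagree, so I'll test it here and edge upward if nothing shifts.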